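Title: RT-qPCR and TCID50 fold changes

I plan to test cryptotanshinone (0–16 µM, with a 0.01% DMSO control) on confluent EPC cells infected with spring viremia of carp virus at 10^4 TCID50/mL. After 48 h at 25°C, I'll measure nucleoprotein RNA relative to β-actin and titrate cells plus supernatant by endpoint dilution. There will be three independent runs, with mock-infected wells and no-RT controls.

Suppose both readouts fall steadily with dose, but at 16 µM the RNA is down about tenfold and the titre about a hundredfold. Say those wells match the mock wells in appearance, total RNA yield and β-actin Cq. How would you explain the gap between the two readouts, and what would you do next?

RT-qPCR counts nucleoprotein RNA whether or not it ever reaches a working virion. Depending on the priming, that includes messenger RNA, antigenomes and genomes. Endpoint dilution counts only virus that can start an infection, so the two readouts need not fall in proportion.

Your result would mean that cryptotanshinone inhibits the infection, leaving roughly tenfold less infectious virus per unit of viral RNA. Cell loss is an unlikely explanation, since appearance, RNA yield and β-actin Cq all match the mock wells. A modest drop in RNA and protein supply could reduce virion production disproportionately, or the compound could also impair assembly or particle infectivity. These data do not distinguish those possibilities.

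Endpoint titres are typically uncertain by roughly threefold, so confirm that the gap appears in all three runs. Then run a single-cycle time-of-addition experiment, measuring cellular RNA, released genomes and released infectivity separately. Fewer released genomes per unit of cellular viral RNA would point to assembly or release, whereas less infectivity per released genome would point to defective or inactivated particles.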